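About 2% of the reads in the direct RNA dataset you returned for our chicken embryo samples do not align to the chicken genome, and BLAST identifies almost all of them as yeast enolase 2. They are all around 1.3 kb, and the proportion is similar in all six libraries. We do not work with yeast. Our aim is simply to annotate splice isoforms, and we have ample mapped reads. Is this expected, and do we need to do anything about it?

Yes, this is expected, and nothing is wrong with your samples. Those reads come from the RNA Calibration Strand (RCS), a control supplied in Oxford Nanopore's direct RNA kit and added during library preparation. It is a polyadenylated transcript of yeast enolase 2 (ENO2, or YHR174W), about 1.3 kb long, which matches what you found. A similar proportion in all six libraries is what you would see when the same amount is added to similar RNA inputs, and 2% is unremarkable.

For isoform annotation, you can carry on with your mapped reads. The control reads do not align to the chicken genome, so they will not contribute to transcript models built from those alignments, and there is no need to repeat any sequencing. Chicken has its own enolase genes, including one also named ENO2, so avoid filtering by gene name.

The control only needs removing if you use a reference-free tool, which would assemble it as an abundant transcript. In that case, align the reads to the yeast ENO2 sequence with minimap2 and discard those that match across most of their length. Alternatively, add that sequence to your chicken reference as an extra contig, which gives you an exact control count for each library. Leave those reads out of the total when reporting mapping rates or normalising counts.

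When you publish or deposit the data, add a sentence to the methods saying that the libraries contained the RCS, so that nobody downloading the reads mistakes it for contamination.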